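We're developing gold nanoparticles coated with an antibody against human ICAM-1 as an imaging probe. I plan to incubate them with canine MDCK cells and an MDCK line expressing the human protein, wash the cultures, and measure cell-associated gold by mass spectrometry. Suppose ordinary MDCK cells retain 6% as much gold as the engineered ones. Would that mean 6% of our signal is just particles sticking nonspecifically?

Compete the particles with your free targeting antibody in both lines before giving that 6% a name. Ordinary MDCK cells lack the human protein, but they may carry something your antibody recognizes. An EGFR-targeted herpes simplex virus, for instance, replicates weakly in hamster J cells without human EGFR, probably through the hamster receptor, and cetuximab lowers its yield to background. For your antibody, cells and particles, this is a risk to check.

First, give each line three treatments: particles alone, particles with excess free targeting antibody, and particles with an equal amount of isotype antibody. Add the antibodies beforehand and leave them in during exposure. Use the same clone that coats the gold, since another could block human ICAM-1 and miss the canine version. Stain the parental cells for the receptor too.

Next, interpret the parental wells. If only the targeting antibody reduces their gold, the lost portion reflects a specific endogenous target. That would probably be canine ICAM-1, which a knockdown or knockout could confirm. If both antibodies reduce it, suspect a nonspecific antibody effect. If it stays put while your free antibody blocks the engineered line, you can treat it as background.

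Then, before using blocked engineered cells as a numerical baseline, raise the competitor concentration until inhibition flattens. The remaining gold should approach that from particles coated with an irrelevant antibody. A partial block could distort your estimate more than the parental signal would.

With a complete, specific block, begin by subtracting blocked from unblocked gold per cell within each line, staying in the instrument's linear range. This estimates specific cell-associated gold, including both bound and internalized particles.

Use the untreated comparison between lines to state the gain from human ICAM-1, and report any parental gold displaced by your antibody, but not by the isotype, as specific binding.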